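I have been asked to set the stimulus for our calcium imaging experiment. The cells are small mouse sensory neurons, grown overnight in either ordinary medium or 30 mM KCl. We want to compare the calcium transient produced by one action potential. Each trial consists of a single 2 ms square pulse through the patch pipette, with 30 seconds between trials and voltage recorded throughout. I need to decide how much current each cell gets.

The potassium treatment makes me pause, because square pulses can give a misleading picture of such cells. A fast onset can fire a neuron before its sodium channels inactivate, concealing difficulty with slow or sustained input. If I were comparing overall excitability, I would add ramps and long steps up to four times rheobase.

Here, though, every trial uses one brief pulse to produce one spike. I only need to know how much current that same pulse requires, and I can measure this directly. Nothing depends on firing during slow depolarization, so a ramp would not help me choose the amplitude.

I will calibrate in the ordinary way. From a common holding potential, I will increase the 2 ms pulse until the cell fires consistently, then set it modestly above that level. I will check each voltage trace for exactly one action potential before accepting its calcium signal. I will also save spike widths, since the treatment can narrow spikes and that could affect calcium entry. Then imaging can begin.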